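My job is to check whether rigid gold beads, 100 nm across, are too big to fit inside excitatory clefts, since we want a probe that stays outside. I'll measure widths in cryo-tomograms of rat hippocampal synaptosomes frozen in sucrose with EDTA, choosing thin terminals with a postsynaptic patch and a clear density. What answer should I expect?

I'm letting a fragment speak for an intact junction, and fragments can stay connected while their spacing shifts. That could mislead me if the shift carried the gap across my cutoff.

With open patches like mine, clefts can be about 30% too wide, near 40 nm instead of 31, even when the density looks untouched. To report a native width, I'd separately measure terminals with sealed postsynaptic compartments, which stay near 32 nm.

But my cutoff is 100 nm. The bead is more than twice as wide as even the enlarged cleft, and a narrower native gap would only exclude it more firmly. Sorting terminals couldn't change that answer. I expect the beads to be far too large, and I'll measure the ordinary synaptosomes as planned.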